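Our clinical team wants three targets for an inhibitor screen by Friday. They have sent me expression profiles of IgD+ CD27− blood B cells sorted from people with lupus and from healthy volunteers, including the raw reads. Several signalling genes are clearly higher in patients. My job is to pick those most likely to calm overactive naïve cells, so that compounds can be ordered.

These hits could simply reflect more memory cells in the patients' tubes, which repeating the stain would miss. Published purity estimates conflict, with fluorescence sorts looking cleaner than computational gates, so I must check ours.

I'll reconstruct receptors, compare each donor's switched or heavily mutated fraction, and favour targets that survive adjustment for it. A mutation or two proves little.

Only demonstrated contamination would justify resorting with CD20, CD21 and CD24. Those gates sacrifice cells, lack bench validation and leave disease confounding in place.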